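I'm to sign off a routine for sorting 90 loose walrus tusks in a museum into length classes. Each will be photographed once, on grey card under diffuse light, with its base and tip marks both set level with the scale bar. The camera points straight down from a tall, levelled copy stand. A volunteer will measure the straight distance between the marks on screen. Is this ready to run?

One picture per specimen, with a length taken from it, reminds me of how field photographs mislead. A line looks shorter whenever one end lies deeper in the scene than the other. Living walruses tip their heads by amounts that a lone still conceals, so their tusks measure short and their ages skew young. That is why one searches many frames for the most perpendicular view.

But that error needs the measured line to leave the image plane. Here both marks are level with the scale, and the sensor is level above them. The tilt is zero and its cosine is one, so further frames would only repeat the same view. I'll approve the routine as written: one photograph per tusk, measured mark to mark against the bar, with all the length classes kept.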